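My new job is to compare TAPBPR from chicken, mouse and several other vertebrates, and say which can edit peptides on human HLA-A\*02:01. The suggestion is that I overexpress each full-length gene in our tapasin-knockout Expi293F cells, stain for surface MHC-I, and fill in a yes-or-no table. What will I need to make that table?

Surface staining reflects how much MHC-I reaches the membrane and stays there, so I would be seeing editing only indirectly. Overexpressed intracellular human TAPBPR raises that signal even with the TN6 mutation, which disrupts binding to folded MHC-I. I therefore can't take a full-length ortholog's rescue as a yes.

For a cell screen, I'll join each luminal domain to the HLA-G transmembrane domain. The human wild-type fusion rescues and its TN6 version doesn't, so those two and empty vector are my controls. At 24 hours I'll measure surface MHC-I, check total and surface TAPBPR, and calculate (ortholog − vector)/(human wild type − vector). Any ortholog that rescues needs its own TN6 counterpart checked at matched expression.

My bigger difficulty is writing no. Chicken and mouse fusions don't rescue this allotype, yet purified chicken TAPBPR catalyzes exchange. Following up only the positives would lose a real editor.

I'll purify every ectodomain, follow fluorescent peptide loading by polarization, fit single exponentials, and fill in the table from the slopes of apparent rate against TAPBPR concentration.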